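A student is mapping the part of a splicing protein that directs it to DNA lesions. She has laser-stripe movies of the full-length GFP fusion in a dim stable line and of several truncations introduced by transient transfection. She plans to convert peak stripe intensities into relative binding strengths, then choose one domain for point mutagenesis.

First compare the constructs at matched predamage brightness, with and without releasing them from splicing. The reason follows from how a stripe forms.

Let C be total protein concentration and f the fraction free to move. With S unsaturated damage sites of affinity K, the bound amount is roughly proportional to S × K × f × C. Normalizing to nuclear brightness cancels C, leaving

enrichment ∝ S × K × f.

At equal damage, peak enrichments therefore compare affinities only if f is equal. Here, scarce full-length protein may be almost entirely occupied in spliceosomes. An abundant truncation, or one unable to join them, may be largely free. Its brighter stripe could falsely suggest that an inhibitory domain was removed.

Test each construct at low and roughly threefold higher expression. At the low level, compare an hour of vehicle, 50 μM DRB (transcription inhibition), or 100 nM spliceostatin A (splicing inhibition). Prioritize domains whose effects persist after release. Because this model has narrow support, verify release through faster photobleaching recovery in undamaged nuclei.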